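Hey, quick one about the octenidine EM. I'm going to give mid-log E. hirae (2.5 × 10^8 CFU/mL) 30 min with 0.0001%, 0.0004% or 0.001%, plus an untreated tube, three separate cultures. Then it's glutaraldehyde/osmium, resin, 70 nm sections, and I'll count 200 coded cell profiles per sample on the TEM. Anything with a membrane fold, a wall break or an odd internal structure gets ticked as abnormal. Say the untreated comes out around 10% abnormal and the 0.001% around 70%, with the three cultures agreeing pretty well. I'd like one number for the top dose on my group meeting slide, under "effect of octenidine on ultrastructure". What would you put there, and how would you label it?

The 10% in your untreated cells catches my eye, because glutaraldehyde and osmium can produce mesosome-like membrane folds in Gram-positive bacteria. Some of that baseline may well come from preparation. But every tube gets the same processing and you score them coded, so the control already measures that background. To explain a rise to 70%, fixation would have to act very differently on treated cells, which would itself mean octenidine had changed them. With three cultures agreeing, the effect stands.

I'd put **+60 percentage points** on the slide, labelled "Increase in abnormal cell profiles over untreated, 0.001% octenidine, 30 min". Underneath, add "70% versus 10%; thin-section TEM, scored blind; three independent cultures, 200 profiles per sample".

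Using 70% alone would credit the drug with the background, and "60% increase" could be read as a relative change. Keep the word "profiles", since a 70 nm section samples only a slice of each cell. For an error bar, subtract the control within each culture and use the standard deviation of those three differences.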